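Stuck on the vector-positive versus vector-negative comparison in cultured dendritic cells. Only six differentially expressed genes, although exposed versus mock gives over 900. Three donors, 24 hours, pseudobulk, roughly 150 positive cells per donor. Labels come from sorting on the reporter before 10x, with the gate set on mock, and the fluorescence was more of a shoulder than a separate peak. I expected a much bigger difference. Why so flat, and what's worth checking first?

My best bet is that your two fractions are biologically similar, and the sort has blurred whatever difference exists. Both sat in the same interferon and cytokines for 24 hours, so much of the 900-gene response is probably shared. A shoulder also means the gate cuts through overlapping populations.

I'd first plot vector UMIs per cell in the sorted positives, sorted negatives and mock, by donor, and then put all three groups on a pseudobulk PCA. That helps separate these explanations.

- Bystander activation is likeliest if vector RNA separates the fractions well, yet both show similar interferon and maturation signatures, such as ISG15, IFIT1, CD83 and CCR7. In that case, the flat result is largely real.
- Mixed labels are likely if vector RNA is similar in both. Activated dendritic cells can become more autofluorescent, so a mock gate admits false positives, while dim transduced cells land among the negatives. Uptake of reporter-containing debris can contribute too. Compare cells with clearly high vector counts against sorted negatives with none, matching for depth and allowing for ambient RNA.
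- Limited power matters if fold changes agree across donors but miss significance. Three donors and 150 cells each will mainly reveal large effects. Use a paired model with donor and fraction, filter weakly expressed genes, and try gene set testing on the full ranking. Downsampling exposed versus mock to the same cell numbers shows how much of the gap is power.

Check that the reporter is in your reference and among the six genes. If it's well captured but isn't enriched in the positives, suspect the sort. Avoid switching to per-cell tests to get more hits, since they overstate the replication.

For the next run, set the gate on cells exposed to a reporter-free vector, plot the reporter against an empty channel to expose autofluorescence, and leave a gap between the gates. Aim for 500 or more positives from each of five or six donors. If clean fractions still match, try an earlier time point, as soon as the reporter is detectable, when bystander signalling has had less time to spread.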